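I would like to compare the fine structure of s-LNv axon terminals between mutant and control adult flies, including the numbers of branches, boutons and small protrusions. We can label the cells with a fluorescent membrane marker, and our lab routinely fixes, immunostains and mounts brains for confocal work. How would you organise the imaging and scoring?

The most important change is to leave the brains unfixed for your protrusion counts. These boutons have many delicate filopodia that vanish during fixation. The remaining arbor looks convincing, so you could undercount badly and miss a phenotype without any warning. Keep your staining routine for overall spread and branching.

Use one reporter, copy number and temperature throughout, as membrane markers and temperature may reshape terminals themselves. Take mutants and controls in turn at a matched circadian time.

Dissect a single brain in physiological saline and anchor it, still in saline, on poly-lysine-coated glass with its back facing the objective. Put spacers beneath any coverslip. Record the marker's own fluorescence straight away, using water immersion, little laser power and rapid stacks. Allow about a quarter of an hour from dissection, and refine that limit by watching for deterioration in pilot brains.

Have someone unaware of genotype tally branches, boutons and filopodia separately. Compare filopodia per bouton and per terminal across brains, and make sure imaging delay and marker brightness do not explain the counts.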